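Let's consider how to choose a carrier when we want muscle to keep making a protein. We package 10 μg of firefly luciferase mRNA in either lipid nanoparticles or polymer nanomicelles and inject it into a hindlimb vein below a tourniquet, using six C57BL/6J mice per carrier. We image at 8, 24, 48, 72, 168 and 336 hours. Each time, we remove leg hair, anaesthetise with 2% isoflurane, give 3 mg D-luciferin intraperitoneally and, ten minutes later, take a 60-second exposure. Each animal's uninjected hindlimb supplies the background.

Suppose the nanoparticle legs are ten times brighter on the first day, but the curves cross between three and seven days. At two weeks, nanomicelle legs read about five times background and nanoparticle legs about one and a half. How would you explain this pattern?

We start from the fact that firefly luciferase has a half-life of only a few hours in cells, so light emitted days after injection reports mRNA that is still being translated.

We might wonder whether the late signals are too faint to rank. A reading of one and a half times background is indeed imprecise, but five times background is clearly detectable. After subtraction, we are comparing about half a background unit with four. Both groups share the reporter, hair removal, luciferin dose and exposure, and the curves have already crossed by day seven, before the faintest readings. We would not insist on an exact eightfold difference, but the ranking holds.

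The likely explanation is release kinetics. Lipid nanoparticles deliver much of their mRNA to the cytoplasm quickly, producing a large burst that fades as the message degrades. Nanomicelles keep mRNA condensed and protected, releasing it gradually for a lower peak and a longer tail. When we want muscle to keep making the protein into the second week, we choose the nanomicelles.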